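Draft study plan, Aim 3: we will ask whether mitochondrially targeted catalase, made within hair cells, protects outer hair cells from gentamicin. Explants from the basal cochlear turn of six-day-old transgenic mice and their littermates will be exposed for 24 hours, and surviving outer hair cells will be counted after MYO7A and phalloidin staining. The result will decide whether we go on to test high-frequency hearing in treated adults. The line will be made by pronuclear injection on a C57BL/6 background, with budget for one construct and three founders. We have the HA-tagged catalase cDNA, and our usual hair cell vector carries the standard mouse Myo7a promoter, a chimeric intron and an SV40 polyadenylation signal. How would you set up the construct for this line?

The cells that decide this aim are basal outer hair cells, first at six days and later in adults. Gentamicin enters them within minutes and can kill within a day, so catalase must already be abundant. The enzyme is fast, but it has to compete with mitochondrial peroxiredoxins present at tens of micromolar. A trace would add almost nothing to peroxide removal.

That makes promoter strength in those particular cells the main issue. MYO7A staining throughout the cochlea suggests your vector should work, but the endogenous gene has alternative start sites and regulatory elements that a short fragment can omit. The risk is good expression in inner and apical outer hair cells, with little in basal outer hair cells. A negative result would then say nothing about catalase. Three founders would sample integration effects, but all would share any bias in the promoter.

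The intron and SV40 signal are unlikely to limit you. Prestin regulatory sequences would favour the right cells, but expression is still rising at six days, leaving little time to accumulate enzyme. Age-related hearing loss in C57BL/6 is manageable in young adults compared with littermates.

A strong general promoter switched on by Cre separates dose from cell specificity. Recombination around birth leaves several days for protein to accumulate, and expression should persist afterwards. It costs a cross, but still only one construct.

I would build CAG, a loxP-flanked stop cassette, the ornithine transcarbamylase mitochondrial leader, catalase without its terminal peroxisomal signal, a C-terminal HA tag and your polyadenylation signal. Cross the founders to Myo15-Cre and use Cre-only littermates as controls. Before any gentamicin experiment, choose the line by mitochondrial HA staining in basal outer hair cells at six days and six weeks, and confirm that it has raised catalase activity. I am fairly confident this is the safer use of your single construct, though weak basal expression from your usual vector remains a risk I have inferred.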